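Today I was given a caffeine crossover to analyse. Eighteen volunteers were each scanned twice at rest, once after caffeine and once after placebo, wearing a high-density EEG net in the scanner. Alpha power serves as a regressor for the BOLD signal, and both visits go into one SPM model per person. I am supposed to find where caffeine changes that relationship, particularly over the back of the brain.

Normally I would take the caffeine-minus-placebo contrasts to a group test and read the map, but that assumes all the cortex gets tested. The net's cabling may darken some of it below SPM's cutoff, which is 80% of global mean intensity in each volume. A single affected visit would remove that patch for everyone, and it would look like no caffeine effect.

I will therefore start by laying the individual and group masks over the anatomy, measuring posterior coverage, and examining all 36 mean images along the cable route.

Where omitted cortex has signal, I can multiply each visit's normalised, smoothed volumes by G / M. Here M is that visit's mean, protected against near-zero values, and G is the average of those means. Then I refit both levels and verify coverage, since this remedy is only lightly tested. Shared darkening would call for a lower masking threshold and an explicit brain mask.

Finally, I will check whether the caffeine effects track between-visit differences in attenuation. Cortex without usable signal gets labelled not assessable.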